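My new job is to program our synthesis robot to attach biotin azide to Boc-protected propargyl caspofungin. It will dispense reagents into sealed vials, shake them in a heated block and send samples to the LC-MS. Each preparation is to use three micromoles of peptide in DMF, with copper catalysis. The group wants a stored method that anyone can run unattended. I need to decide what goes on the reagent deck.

The standard program would dispense alkyne, azide, copper and ascorbate, trusting the Boc groups to prevent trouble, and that could waste every vial in the run. With fluorescein azide and copper(I) iodide in DMF, this protected alkyne can give no triazole unless a ligand is present. Adding 2,2′-bipyridine can raise the isolated yield to around three quarters. Biotin azide goes beyond that known pairing, but the same recipe is where I should begin. Labs also differ in what they find, so my first run needs its own comparison.

First, I'll put bipyridine on the deck as a separate stock, so the robot can omit it from one vial. Any reagent that forms a suspension will be mixed just before dispensing.

Second, the main vial gets 3 micromoles of alkyne and 6 of biotin azide. The final volume will be 375 microliters, making the peptide 8 mM.

Third, the robot adds 0.6 micromoles of copper(I) iodide, 0.6 of bipyridine and 1.2 of sodium ascorbate. Those amounts are an educated guess, so I'll leave them editable.

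Fourth, a low-volume vial gets 0.4 micromoles of alkyne, 0.8 of azide, 0.08 of copper iodide and 0.16 of ascorbate in 50 microliters. Plain DMF replaces the ligand stock.

Fifth, both vials go into the same block for two hours at 60°C. The need for heat is unsettled, and four hours at room temperature is also reasonable, but the two vials must share a temperature.

Sixth, the robot dilutes a sample of each equally and injects it. I'll compare remaining alkyne and the peak with the biotin conjugate's mass.

If bipyridine does better, I'll record that it improves conversion. I won't write that it frees copper from the peptide, since it may just keep a weak catalyst dissolved and active. I'll build the method with bipyridine included and release it to the group once this paired run shows good coupling.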